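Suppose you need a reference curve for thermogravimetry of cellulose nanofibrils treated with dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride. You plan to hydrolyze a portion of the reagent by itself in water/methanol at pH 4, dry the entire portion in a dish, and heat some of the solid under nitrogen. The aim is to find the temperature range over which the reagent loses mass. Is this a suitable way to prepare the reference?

The preparation is suitable. The choice of pH becomes critical when this silane has to stay on fibrils through a wash. With at least one kind of cellulose nanofibril, treatment at pH 4 followed by water washing before heat curing leaves practically no silane, whereas reaction at pH 8 for 24 h gives a positively charged product that retains it.

The reference, however, contains no cellulose, and the entire portion is dried in its dish. No wash can carry the silane away. The dried reagent also decomposes almost identically whether it was prepared at pH 4 or pH 8, so a second preparation would add little.

Mix the solution for 2 h at room temperature, and dry it thoroughly so that evaporating solvent is not mistaken for decomposition. Use the same pan type, gas flow and heating rate as for the fibril samples. Plot the percentage of mass remaining against temperature, and locate the main losses from the derivative curve. Prepare the reference at pH 4 as planned.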